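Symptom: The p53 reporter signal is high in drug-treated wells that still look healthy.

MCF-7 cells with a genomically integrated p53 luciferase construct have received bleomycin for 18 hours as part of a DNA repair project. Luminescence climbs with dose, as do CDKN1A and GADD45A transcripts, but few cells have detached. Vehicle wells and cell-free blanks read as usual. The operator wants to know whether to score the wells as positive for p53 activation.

Likely cause: This is an ordinary p53 response to DNA breaks. Activation often produces arrest, so the cells need not look sick at this stage.

What to consider: A reporter and its confirming transcripts can rise together without p53 when the treatment is an intercalator that displaces histones. Drugs such as aclarubicin or doxorubicin therefore call for matched p53-deficient cells and a control that damages only DNA. Not every laboratory sees that effect, so verify it in your own line if you move to those drugs. These wells received bleomycin, which cuts DNA without evicting histones and is itself a suitable p53-dependent control. No knockout experiment is needed to score this plate.

Action: Subtract the blank, adjust each reading for the number of cells in the well, and express it relative to vehicle. Make sure that the luminometer is within its linear range and that the qPCR reference genes are stable. If replicates agree, score the wells as positive for p53 activation and continue with the repair experiment.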